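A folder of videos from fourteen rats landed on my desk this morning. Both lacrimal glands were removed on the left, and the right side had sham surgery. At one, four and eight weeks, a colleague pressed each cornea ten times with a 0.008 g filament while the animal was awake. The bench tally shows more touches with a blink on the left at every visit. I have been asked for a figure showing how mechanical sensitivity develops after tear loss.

The tally tempts me to plot hypersensitivity throughout, but it does not say when each blink began. At one week, a dry eye can respond poorly during pressure and still blink so often on release that its total beats sham. My first point could be on the wrong side of the control.

I will rescore coded videos, marking touchdown and tip departure. Closures beginning in between count as pressure blinks, even when they dislodge the filament. New closures immediately afterward count as release blinks. I will pilot half a second as that window, since the length is untested, and check background blinking in matching unstimulated intervals.

Each press becomes pressure only, release only, both or neither. My main curve will be 100 × (pressure only + both) / valid presses. Beside it go the release-only percentage and the sum, for every week.

The early reversal rests on little evidence, so I will look for it without assuming it. Wherever the main curve lies below sham and the sum above, my caption will describe fewer pressure responses and more release blinks, of unknown cause.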